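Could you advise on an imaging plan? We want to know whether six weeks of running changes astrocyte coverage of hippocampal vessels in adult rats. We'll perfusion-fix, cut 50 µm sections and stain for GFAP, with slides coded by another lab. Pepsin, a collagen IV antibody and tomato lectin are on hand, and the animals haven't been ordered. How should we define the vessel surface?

Scorer bias is what most people would ask about, but your coded slides take care of that.

I'd think about any label that must pass through a sheath to find its target. The better enclosed the target, the less reagent may reach it, and the result looks like a true negative. An active antibiotic can seem useless against bacteria inside tubing implanted under rodent skin, probably because tissue plugs the tube and keeps the drug out.

Your collagen antibody would have to get past astrocyte endfeet. Whether they really obstruct it is untested, but losing wrapped vessels would lower your estimate, perhaps unequally in runners and controls. And in perfusion-fixed rat brain, the segments richest in GFAP often stain weakly or not at all for collagen IV, even in healthy tissue treated with pepsin.

So use an independent label, and pilot it in both groups. I'd try a cold-perfused fluorescent dextran–acrylamide cast. The evidence is thin and comes from mice, where tomato lectin can miss roughly two-fifths of vessel area and fluorescent gelatin can reduce GFAP-positive area. Confirm that your label survives processing, runs through GFAP-dense stretches, and leaves GFAP looking as it does after conventional fixation. Then build the surface from that channel alone, and score the percentage lying within one fixed distance of GFAP.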